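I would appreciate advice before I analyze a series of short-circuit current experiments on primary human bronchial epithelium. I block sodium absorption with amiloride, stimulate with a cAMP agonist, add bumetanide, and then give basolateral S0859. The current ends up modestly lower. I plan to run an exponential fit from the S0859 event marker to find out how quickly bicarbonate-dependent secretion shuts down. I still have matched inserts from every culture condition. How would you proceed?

A fit from the marker will tend to understate early inhibition and give a misleading time constant. S0859 initially pushes current slightly upward in these cultures, so two opposing responses overlap. The upward one is short-lived, remains when CFTR is blocked and is inhibited by CaCCinh-A01, suggesting calcium-activated chloride channels. Because little further current is lost after bumetanide, even a small bump matters. Its size and mechanism are poorly established, so begin by measuring it.

1. For each culture condition, give matched inserts amiloride, CFTRinh-172, your agonist and bumetanide, followed by S0859 or vehicle. Record how long the bump lasts and whether current comes back to baseline. If drug and vehicle look alike, your original plan is fine.

2. Find the lowest apical CaCCinh-A01 concentration and preincubation time that eliminate the bump. Separately, confirm that this treatment leaves cAMP-stimulated current intact, as the compound can also inhibit CFTR. Abandon it if either test fails.

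3. Run your usual sequence, including the blocker if it passed. Let current stabilize before S0859, and end with CFTRinh-172 to establish zero CFTR current.

4. Fit I(t) = I∞ + A·exp(−t/τ), where I∞ is the final level and A the amplitude. With the bump suppressed, begin once the bath has mixed. Without suppression, begin after the duration found in step 1.

5. As an alternative for unsuppressed traces, subtract the baseline-corrected control, but only if it came back to baseline. Some preparations show a lasting S0859 decrease without CFTR, and subtracting that cancels true inhibition. The correction is approximate anyway, since blocking CFTR shifts the chloride driving force.

6. Confirm that τ agrees across methods and withstands a later start. Label it apparent, as drug access contributes. If an unsuppressed bump obscures most of the fall, give only plateau inhibition, which should be little affected.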